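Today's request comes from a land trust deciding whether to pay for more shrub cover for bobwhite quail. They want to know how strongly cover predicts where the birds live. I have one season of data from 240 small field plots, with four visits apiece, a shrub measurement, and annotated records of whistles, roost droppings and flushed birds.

A quick analysis of any sign against cover could understate how much shrubs matter. Whistles from a nearby thicket get assigned to bare plots, and old roosts pass as current. Poor habitat then looks inhabited, which can flatten the very slope the trust needs. Giving signs separate columns will do little unless I also let them be wrong.

1. I will retain a zero or one for every sign on every plot visit. Weathered droppings and whistles not clearly within bounds become zeros.

2. Before looking at cover, I will write grading rules and apply them to each note. A clearly identified bird flushed inside the plot is unambiguous, while a blur of wings is ambiguous. Unseen whistlers and apparently recent roosts are also ambiguous. Encountering a bird directly does not by itself settle anything.

3. I will model plot state as z ~ Bernoulli(ψ), with logit(ψ) = a + b·cover, and sign s as Bernoulli(z·p_s + (1−z)·f_s). Each sign thus has its own true detection probability, p_s, and false detection probability, f_s. Fixing f at zero for unambiguous records pins those plots as occupied. This is the crucial anchor for estimating both rates.

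4. Each sign gets logistic regressions for p and f, kept small. Cover belongs in p for flushes, since shrubs can hide birds.

5. After fitting by MCMC, I will compare each sign's records with posterior simulations. I will report b with its interval, alongside combined detection, 1−∏(1−p_s), and combined false detection, 1−∏(1−f_s).

6. Finally, I will see how b and occupancy shift when signs are pooled, when every f is zero, and when confirmation is harder to earn.

This requires error-free confirmations and signs that are independent given occupancy. Few clear flushes would leave f poorly determined, calling for a simpler model and checks on the priors. Nobody knows the true plot states, so I will present these comparisons as evidence of sensitivity, with accuracy still unproven.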